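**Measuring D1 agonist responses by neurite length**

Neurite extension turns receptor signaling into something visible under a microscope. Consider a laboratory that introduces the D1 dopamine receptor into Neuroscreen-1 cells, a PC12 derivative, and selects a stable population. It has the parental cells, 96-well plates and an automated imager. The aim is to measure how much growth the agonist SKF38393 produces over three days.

The host cells store and release dopamine, the very ligand of the receptor they have been given. Such cells grow neurites in ordinary medium, and stable selection does not cure this. Because length accumulates over days, the background can mask an agonist. The remedy is to block the receptor during culture and deplete dopamine during the assay.

1. Grow the cells on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine. Include 10 µM haloperidol, preferably from transduction onward. At this concentration it blocks D1 despite its preference for D2.
2. Seed the assay plates without withdrawing haloperidol.
3. One day later, wash thoroughly. Any residue will reduce apparent agonist potency.
4. Add medium with 10 µM reserpine, which prevents vesicles from taking up dopamine. Maintain it in vehicle and agonist wells to the end, because cells that are merely washed start sprouting again.
5. Add SKF38393, vehicle or the positive control, 10 µM SKF81297. Measure neurite length per cell at 48–72 hours.
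6. Report the value for reserpine with agonist minus the value for reserpine with vehicle.

Use a pilot to choose the wash count and any reserpine pretreatment, aiming for healthy cells, little background and a large response.

Several controls make the result interpretable. Untreated D1 cells should have clearly more neurites than parental cells. Reserpine and SCH-23390, given separately at 10 µM, should each suppress that excess. Suppression by SCH-23390 alone suggests residual dopamine or constitutive receptor activity. SKF81297 should restore growth under reserpine within 48 hours, which argues against simple toxicity. That growth should be inhibited by the MEK inhibitor U0126 at 10 µM, but not by the PKA inhibitor H89 at 30 µM.

These are starting doses from one line, unvalidated for ranking potencies. Self-stimulation is inferred from drug effects, without measurement of dopamine in the medium.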